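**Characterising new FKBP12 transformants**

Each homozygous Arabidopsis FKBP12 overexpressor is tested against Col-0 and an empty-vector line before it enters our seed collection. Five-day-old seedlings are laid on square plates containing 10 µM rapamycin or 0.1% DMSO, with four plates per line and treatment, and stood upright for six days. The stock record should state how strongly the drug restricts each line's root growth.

1. **Start with fresh, dark-stored plates at equal DMSO.** This limits variation from drug age and solvent.
2. **Record tip positions with a pen at transfer and every 24 hours.** Wild-type inhibition can be gone within two days, possibly from precipitation, whereas overexpressors can stay inhibited. A six-day total would understate the wild-type response and confuse strength with duration.
3. **Scan with a ruler and trace each daily segment.** Whole-root lengths retain early losses after growth has recovered.
4. **Graph mean rapamycin segment / mean DMSO segment for the same line and day.** Fading is not established across media, so this shows whether ours is affected.
5. **Compare all lines while the drug still acts.** If Col-0 returns towards 1, use a common early window, usually days 1–2. Test line × treatment on log growth, accounting for plate, to compare proportional effects. Enter recovery times and full curves separately.
6. **Include about 0.6 µM AZD-8055.** It should roughly halve growth throughout, so recovery only on rapamycin suggests a compound problem. It cannot replace rapamycin here because it acts without FKBP12.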